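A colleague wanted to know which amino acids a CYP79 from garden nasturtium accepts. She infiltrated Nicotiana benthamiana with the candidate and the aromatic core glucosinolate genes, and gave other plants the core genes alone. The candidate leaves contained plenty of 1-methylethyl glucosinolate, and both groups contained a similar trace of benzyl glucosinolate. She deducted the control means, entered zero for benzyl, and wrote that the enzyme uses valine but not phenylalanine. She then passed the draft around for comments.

Deducting the control is customary, but it assumes that the host keeps making the same background after a CYP79 is added. That background, presumably derived from host oximes, can disappear when an active CYP79 is present. Her enzyme is clearly active on valine, so its benzyl trace could be entirely its own product. Subtraction may have erased a real minor activity, and more replicates would leave that bias intact.

The valine assignment stands. The phenylalanine claim needs the following work.

1. Repeat with both the no-CYP79 control and an active enzyme that does not use phenylalanine, such as CYP79D2. Match the downstream genes and each strain's dose, and measure every product in both controls.

2. Tabulate unsubtracted amounts beside the controls and detection limits.

3. Compare the controls. Less benzyl with CYP79D2 means that the background is not fixed. Do not subtract the CYP79D2 value instead, because her enzyme may suppress less. Evidence for suppression is thin and comes from highly active enzymes, which makes her own comparison important.

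4. If an amount must be attributed, give max(0, M − B) to M, where M is the candidate mean and B is the no-CYP79 mean. This omits sampling error and assumes that the candidate does not raise host production. Her range runs from about zero to the whole trace.

5. Count a significant excess over B as support, and call equality unresolved. If a comparably active control loses the trace while her candidate keeps it, weak phenylalanine use is suggested. She should check for oxime formation in microsomes given phenylalanine alone.

6. Before ranking or excluding substrates, repeat with the aliphatic core genes, since the downstream set can change even the main product. Test any chain elongation genes in a separate treatment.

The revised draft should describe what the enzyme accepts in this host with these partners, leaving its role in nasturtium open.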